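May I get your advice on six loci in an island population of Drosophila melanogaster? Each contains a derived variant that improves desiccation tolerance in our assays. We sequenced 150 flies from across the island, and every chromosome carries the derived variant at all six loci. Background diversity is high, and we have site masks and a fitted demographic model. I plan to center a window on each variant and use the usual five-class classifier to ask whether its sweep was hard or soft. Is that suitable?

Yes, it is. That classifier can mislead when a favored allele is still segregating, because training only on completed sweeps tends to send partial hard sweeps into the linked classes. Extra partial-sweep classes are useful then. Your variants are on all 300 sampled chromosomes, so completed sweeps are the right thing to simulate.

Go ahead with hard, soft, hard-linked, soft-linked, and neutral. Around 2,000 simulations each under the island's history is a reasonable beginning. Divide regions into 11 subwindows, putting the selected site centrally for sweeps and in a random flanking position for linked cases. Cover a plausible range of selection strengths and times since fixation, and allow soft sweeps to begin at frequencies up to 0.20. Apply your masks, normalize each statistic across subwindows, train, and classify the six windows.

These classifiers have performed inconsistently across labs, so inspect a confusion matrix from simulations you set aside. Look especially at how often hard and soft are exchanged, since that determines how firmly you can state each answer.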